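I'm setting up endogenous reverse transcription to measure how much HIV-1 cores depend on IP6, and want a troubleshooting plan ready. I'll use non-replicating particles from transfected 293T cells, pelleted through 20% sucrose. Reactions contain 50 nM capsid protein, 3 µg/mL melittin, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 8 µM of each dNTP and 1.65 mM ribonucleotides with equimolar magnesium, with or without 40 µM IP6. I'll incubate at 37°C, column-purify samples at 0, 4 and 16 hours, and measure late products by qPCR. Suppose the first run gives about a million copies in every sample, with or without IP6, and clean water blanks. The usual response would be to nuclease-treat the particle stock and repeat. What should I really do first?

The zero-hour sample tells you most. A million late copies before incubation cannot have been made in your reaction, and virions normally contain very little late DNA. Clean water blanks argue against contaminated qPCR reagents, although they don't test the columns or reaction mix. Transfection plasmid is the leading suspect, since it carries your target and can travel through sucrose with the particles.

Could the reaction simply be dead? Melittin, dNTPs and IP6 are at plausible concentrations, and although the ribonucleotides will bind much of the magnesium, some remains free. More to the point, failed synthesis wouldn't explain the starting signal. A background that large could hide a hundred thousand new copies within ordinary qPCR scatter, so you couldn't yet conclude anything about activity or IP6.

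Would nuclease treatment fix it? It might, but plasmid inside transfection complexes or vesicles can be protected, leaving you with the same result after another run. Any nuclease carried forward could also reach new viral DNA once melittin opens the membranes. If cores without IP6 protect their DNA less well, that would exaggerate the very dependence you want to measure.

You can separate the two kinds of DNA in the samples you already have. Plasmid grown in ordinary Dam-positive E. coli is methylated at GATC and cut by DpnI, whereas reverse transcripts are unmethylated and survive. So I'd first digest aliquots of the existing eluates with DpnI and repeat the qPCR beside undigested aliquots. Make sure your amplicon spans a GATC site, changing primers if necessary, and digest a plasmid-only control to confirm cutting. A collapse at time zero would identify the background, and any resistant signal rising with time would be your synthesis. I'm fairly confident plasmid is responsible, but whether there is product underneath remains open until that digest.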